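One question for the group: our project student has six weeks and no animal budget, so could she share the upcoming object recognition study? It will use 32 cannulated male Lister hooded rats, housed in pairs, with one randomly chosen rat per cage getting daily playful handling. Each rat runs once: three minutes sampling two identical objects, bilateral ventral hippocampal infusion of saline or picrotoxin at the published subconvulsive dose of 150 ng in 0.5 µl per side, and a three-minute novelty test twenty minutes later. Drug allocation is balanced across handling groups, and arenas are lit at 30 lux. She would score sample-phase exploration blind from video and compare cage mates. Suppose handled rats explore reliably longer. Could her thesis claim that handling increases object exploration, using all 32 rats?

The obvious worry is that half the rats receive picrotoxin, which could change how they explore. But a rat meeting the two sample objects has not yet been infused, and because it runs only once, it has no earlier dose or trial to carry over. Whatever picrotoxin does to the novelty test, it cannot alter behaviour already on video, so there is no reason to restrict her to the saline animals. The rat does arrive with cannulae and finds a dimly lit arena, but so does its partner.

What about life in the home cage? The unhandled rat lives with a companion who returns from play every day, and some of that arousal could rub off. That would most plausibly narrow the difference, and you are supposing she finds one anyway. Her comparison is with unhandled cage mates, and random selection within each cage makes it a causal one. A rat tested second might also meet a partner just back from infusion, but drug is balanced across handling groups, so this would favour one group only if running order tracked handling.

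Then there is being picked up and put in the arena. A handled rat may find that less alarming and approach the objects sooner. That would be a way in which handling increases exploration, so it leaves her claim standing. It would matter if she claimed greater curiosity, better memory or an effect specific to play, but her sentence says none of those things. Blind scoring takes care of her own expectations.

So yes, I am confident that, given that result, she could claim that handling increased object exploration under these conditions. Let her share the study and use all 32 rats, analysed as the 16 cage pairs her comparison already implies.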